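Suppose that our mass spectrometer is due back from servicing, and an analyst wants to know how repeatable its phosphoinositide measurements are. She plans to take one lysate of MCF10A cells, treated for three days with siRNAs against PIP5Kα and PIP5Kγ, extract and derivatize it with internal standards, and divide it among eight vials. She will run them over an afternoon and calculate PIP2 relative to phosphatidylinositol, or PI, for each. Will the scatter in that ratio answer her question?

It will, and I want you to see why, because that pair of siRNAs ought to make you pause.

Silencing those two kinases together lowers the PI measured in a sample, even though viability is not significantly affected. That matters when you compare silenced cultures with controls. To whatever extent the drop reflects less PI in each cell, dividing by PI inflates the answer. Take away a fifth of the PI and a fifth of the PIP2, and the ratio doesn't move. So before claiming that those cells had compensated, you would have to establish that PI was stable.

Now look at what she is comparing. All eight vials come from one lysate. Whatever the knockdown did to PI, it did before the material was divided, and every vial inherits the same composition. There is no biological difference between vial one and vial eight. Any disagreement comes from the measurement, which is just what she wants to assess.

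So she follows the ordinary procedure. She mixes the extract thoroughly, dispenses equal volumes, and keeps the vials capped and cool. She injects each using the same method. For every run, she divides the PIP2 peak area by that of its internal standard, does the same for PI, and divides the first result by the second. Then she takes the standard deviation of the eight ratios, divides by their mean, and multiplies by 100. That is her percentage coefficient of variation. She also plots the ratios in injection order, since a summary number can conceal drift.

Does she need control cultures, a protein assay or an inhibitor experiment? None of those would tell her more about the instrument's repeatability. She should use PIP2/PI as planned, and return the machine to service if the scatter and drift meet the lab's usual limits.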